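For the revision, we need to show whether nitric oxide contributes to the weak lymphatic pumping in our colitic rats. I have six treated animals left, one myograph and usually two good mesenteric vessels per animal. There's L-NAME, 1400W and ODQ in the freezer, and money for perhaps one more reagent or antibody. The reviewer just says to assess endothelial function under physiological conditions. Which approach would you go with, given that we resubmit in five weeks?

I'd test pressure and flow responses in cannulated vessels, adding 1400W and then L-NAME. That addresses both NO's contribution and the reviewer's request, assuming yours is a pressure myograph.

Cut two-valve segments, since longer ones often barely respond to these small gradients even when healthy, probably because shear is too low. Don't boost the response with L-arginine here, as it competes with L-NAME and could hide NO's contribution.

At 37°C, record pumping at 3, 5 and 7 cmH₂O, then apply gradients of 2 and 4 cmH₂O at a constant mean of 5. Repeat after 30 minutes in 10 µM 1400W, and again after adding 100 µM L-NAME. Finish calcium-free for passive diameters. Use the second vessel as a vehicle time control, alternating which goes first, and run matched healthy rats identically.

Make fractional pump flow your primary outcome, with the rat as your n. Greater recovery with 1400W in colitic vessels implicates iNOS, while further change with L-NAME suggests eNOS. If neither helps, NO is unlikely to be sustaining the weakness in isolated vessels.

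Spend the money on acetylcholine, if you have none, and test 1 µM before the inhibitors to check the endothelium. Otherwise buy indomethacin (10 µM), since prostanoids are the next suspect. An antibody wouldn't show function, and I'd use ODQ (10 µM) only on spare vessels, to confirm cGMP involvement.

Rehearse on healthy rats in week one, then collect data over the next two weeks, keeping the colitis stage consistent. If flow responses prove unreliable in rehearsal, substitute an acetylcholine concentration-response curve.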